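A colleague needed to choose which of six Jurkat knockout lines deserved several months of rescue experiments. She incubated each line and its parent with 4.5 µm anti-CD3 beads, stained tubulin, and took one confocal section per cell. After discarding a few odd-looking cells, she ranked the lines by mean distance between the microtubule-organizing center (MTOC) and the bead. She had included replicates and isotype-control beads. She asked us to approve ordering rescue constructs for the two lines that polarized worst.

The order should wait, because the ranking may reflect bead uptake. Jurkat cells can engulf these beads efficiently, and an engulfed bead can lie near the MTOC with no surface synapse. A knockout that merely swallows fewer beads could therefore appear unable to polarize.

Her precautions do not resolve this. Replicates repeat the bias, isotype beads may be engulfed less, and single sections can hide uptake, so dropping a few conspicuous cells is insufficient. She should rank the lines again on glass:

1. Coat chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.
2. Bind mouse anti-CD3 to the cells at 1 µg/ml for 20 minutes on ice.
3. Put the cells in the chambers for 15 minutes at 37°C, then fix in warm 4% paraformaldehyde.
4. Stain with phalloidin and rabbit anti-tubulin. An anti-mouse secondary would also detect the stimulating antibody.
5. Collect stacks from random fields at about 0.2 µm spacing, scoring every cell and at least 70 per line and condition.
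6. Accept a cell as polarized only if xz and yz views both show a centered MTOC at the coated surface.
7. Set any numerical cutoff from cells on a non-activating adhesive surface. Also report MTOC height divided by cell height, since the knockouts may spread differently.

If her slides can be restained, stacks with a cortical actin marker will reveal the fraction of beads enclosed or deeply wrapped in each line. This is worth measuring, since the evidence for Jurkat uptake is qualitative and the scoring bias has not been measured. If uptake is rare, she can rank the lines using surface contacts alone. If it is common, the leftover cells may be unrepresentative, and the glass assay should decide which constructs she buys. For now, her table shows only MTOC–bead proximity.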